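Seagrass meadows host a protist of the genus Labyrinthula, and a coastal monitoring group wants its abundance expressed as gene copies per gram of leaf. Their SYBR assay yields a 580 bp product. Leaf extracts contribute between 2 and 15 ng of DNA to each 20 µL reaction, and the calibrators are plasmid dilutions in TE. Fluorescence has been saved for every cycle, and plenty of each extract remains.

The usual calculation reads each Cq off the plasmid line, which wrongly takes for granted that calibrators and extracts multiply at the same rate. With long products, wells almost empty of DNA can be the slower ones.

Let a well start with N copies and amplify with fractional efficiency E. During exponential growth, its signal above baseline is

F = kN(1 + E)^c,

where c is the cycle and k is signal per copy. A calibrator and an extract that reach threshold together are assigned the same N, so

assigned/true = [(1 + E_leaf)/(1 + E_plasmid)]^Cq.

Arithmetically, per-cycle factors of 1.8 and 1.7 give about a threefold overestimate by cycle 20. The calibration slope contains no information about the leaves and cannot reveal this. However, taking logarithms gives

log10 F = log10(kN) + c × log10(1 + E),

so each well reports its own efficiency as 100 × (10^slope − 1) percent. The procedure follows.

1. Narrow the gap by including carrier DNA without primer sites in one master mix for calibrators, extracts and blanks. Per 20 µL, use 10 µL of 2x mix, 0.2–0.4 µM of each primer, 1 µL of 1 ng/µL pUC19, template and water. This gives 0.05 ng/µL. BSA is not an established substitute.
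2. Linearize the calibrator. Run high and low dilutions and representative extracts at 0, 0.025, 0.05 and 0.1 ng/µL carrier. More may distort baselines.
3. Export unsubtracted readings, ROX-normalized if applicable. Estimate baselines with LinRegPCR and fit four to six exponential cycles.
4. Adopt the lowest dose giving matching efficiencies within 70–110%.
5. Vary the threshold tenfold. Because the error depends on Cq, drifting estimates suggest unequal efficiencies.
6. Check blanks, melt peaks and, separately, inhibition. Include genomic DNA of known copy number at two concentrations if available.

The algebra is general, but the carrier effect has thin support and is absent in some mixes. Step 2 tests yours.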